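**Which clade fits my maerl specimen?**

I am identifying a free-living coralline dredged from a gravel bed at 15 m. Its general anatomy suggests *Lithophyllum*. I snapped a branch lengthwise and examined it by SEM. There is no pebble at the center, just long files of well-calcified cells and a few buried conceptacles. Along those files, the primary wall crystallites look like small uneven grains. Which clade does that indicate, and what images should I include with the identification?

Most people would first match those grains to the granular type in a clade scheme. However, your long cell files are perithallus, where *Lithophyllum* can look granular despite having regular rhomboidal plates in its hypothallus. Dissolution and recrystallization might be responsible, but that is unproven. Hold off on the assignment and put the stub back in.

1. Find hypothallus at low power. Normally you would start with the basal cells against the substrate, but your branch seems to lack them. Go to the buried conceptacles and look for cells lying flat across a roof, close to the pore canal. Finding this secondary hypothallus is the step that matters most.
2. Take close images of the walls shared by adjacent filaments there.
3. Identify the outermost crystallites, which run parallel to the cell membrane. Neither the radial secondary rods nor the granules lining the cavity count toward the primary score.
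4. Find a patch facing you, because plates seen sideways resemble rods running around the cell. Look for tightly packed, thin rhomboids around 0.3–0.4 µm across, which may be stacked.
5. Verify the shape in several cells. Include a locating image, state the tissue, and use that same tissue for comparisons.
6. If no hypothallus turns up, examine the side walls of the epithallus and meristem. Should they also show only uneven grains, leave the shape undetermined.

Rhomboids plus radial secondary rods would support Lithophylloideae, and your original grains would not contradict that. You would still need DNA or other characters for the species.

This advice comes from a narrow base of qualitative observations, and other labs have not consistently found the same pattern. Try it on a sequenced reference alongside your specimen. Bear in mind also that published schemes were built on epithallial and meristem walls, so other clades could have hypothallial rhomboids too.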